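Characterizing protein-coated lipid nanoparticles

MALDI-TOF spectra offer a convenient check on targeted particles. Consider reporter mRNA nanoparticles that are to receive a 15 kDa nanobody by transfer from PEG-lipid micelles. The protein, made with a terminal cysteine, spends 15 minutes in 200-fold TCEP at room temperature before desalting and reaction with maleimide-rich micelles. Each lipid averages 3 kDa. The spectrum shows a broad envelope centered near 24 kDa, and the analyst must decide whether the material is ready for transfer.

A shift to higher mass establishes that a reaction occurred, but its size tells us what was made. Subtract the protein mass from the product mass and divide by the lipid mass. The 9 kDa gain in this example corresponds to three lipids, whereas the intended product would weigh 18 kDa.

The likely source of the extra sites is the nanobody's internal disulfide. Burial does not reliably shield it from TCEP, and once it opens, closely packed maleimides can capture all three thiols.

The material should be remade. Limit the same TCEP excess to 5 minutes at room temperature, or 15 minutes on ice, and desalt at once. Also replace some reactive lipid with methoxy-PEG-lipid. About 4 mol% maleimide is a starting point for liposomes, but micelles need their own titration. Compare against the original preparation, seeking a dominant 18 kDa product with little free protein. Quantify these on a gel before purification, since the species ionize unequally.

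These settings rest on limited evidence, and disulfide stability differs among nanobodies. Whether extra anchors impair recognition must be checked in a binding assay.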